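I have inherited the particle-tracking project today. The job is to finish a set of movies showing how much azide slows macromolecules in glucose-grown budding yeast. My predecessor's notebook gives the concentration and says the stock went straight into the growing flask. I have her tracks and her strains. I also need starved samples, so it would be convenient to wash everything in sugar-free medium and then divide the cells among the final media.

That convenience would change the treatment. Azide put straight into a culture slows particles roughly twice as much as the same dose in glucose after a sugar-free wash. Stronger cytosolic acidification may be why, though the link is only a correlation. To extend her series, I must dose the flask as she did. If I switch, I need both versions from one culture on one day, with ATP, cytosolic pH and cell volume measured for each. I will record delivery beside concentration and keep the two sets of tracks separate.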